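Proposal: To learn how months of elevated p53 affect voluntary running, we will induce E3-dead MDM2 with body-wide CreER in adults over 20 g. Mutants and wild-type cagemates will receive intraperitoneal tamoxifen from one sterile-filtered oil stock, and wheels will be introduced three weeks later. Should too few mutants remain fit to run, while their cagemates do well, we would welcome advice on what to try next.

Review: A contaminated stock would be most people's first thought, but yours is filtered and shared with the cagemates. I would look instead at the overlap between a physical insult and the onset of a heightened damage response. Animals in that state can be badly hurt by handling that leaves others untouched, so illness confined to one genotype may still depend on technique.

Your mutants will have p53 building up in the gut when the oil arrives around it, which is probably why this route can cause severe intestinal injury in them alone. You might then abandon a workable model as lethal, or cut the dose and risk studying poorly switched animals.

Keep the dose and move it under the skin, preferably from the outset. Experience is limited to small numbers, but these mutants can then live for months, with recombination similar to that from abdominal injection. Add the route to your animal protocol, and use a 20 mg/mL stock at 150 µL on day 1 and 100 µL on days 2–4, varying the site along the back. Weigh a small first group daily, and confirm allele switching, raised p53 and intact gut histology before inducing the running cohort.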